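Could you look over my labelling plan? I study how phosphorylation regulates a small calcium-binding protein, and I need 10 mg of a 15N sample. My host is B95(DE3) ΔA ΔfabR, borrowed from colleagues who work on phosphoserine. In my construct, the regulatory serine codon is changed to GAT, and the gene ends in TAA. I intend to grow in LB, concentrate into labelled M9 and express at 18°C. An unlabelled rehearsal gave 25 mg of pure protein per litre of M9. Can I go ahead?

A full-length band can hide a wrong residue when a host without release factor 1 has to read an amber codon. Near-cognate tRNAs compete for that codon, and dense, cool labelling cultures can then give mostly unphosphorylated protein. Your host does lack the factor, but your site is GAT, an ordinary aspartate codon, and TAA is still recognised by release factor 2. You are making a phosphomimetic by normal translation, so your economical plan is appropriate.

1. Size the culture from your rehearsal. Dividing 10 mg by 25 mg per litre gives 0.4 L of M9, so prepare 0.5 L to allow for handling losses.
2. Make the M9 as before, substituting 15N ammonium chloride as the only nitrogen source. The usual amount is 1 g per litre.
3. Start an overnight culture from fresh transformants with the antibiotic for your plasmid.
4. Grow the LB culture at 37°C to the density you used in the rehearsal. A common arrangement is 2 L at an OD600 of about 0.7, which gives a fourfold concentration on transfer.
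5. Pellet gently and wash with nitrogen-free M9 salts, since leftover LB dilutes the label.
6. Resuspend in the labelled M9, divide among baffled flasks and allow about an hour for recovery.
7. Cool to 18°C, then use the IPTG concentration and harvest time that have already worked for you.
8. Purify as before. Confirm identity and 15N enrichment by comparing the intact mass with that of your unlabelled batch, and record an HSQC to check folding.

You do not need complete labelled medium, warmer expression or a Phos-tag screen for this sample. Revisit the growth conditions only if you later put TAG at that position to encode phosphoserine itself.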